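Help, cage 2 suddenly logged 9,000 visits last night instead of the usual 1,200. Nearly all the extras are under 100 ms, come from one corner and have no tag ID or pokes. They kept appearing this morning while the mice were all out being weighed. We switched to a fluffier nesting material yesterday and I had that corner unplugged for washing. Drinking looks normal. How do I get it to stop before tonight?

My bet is a wisp of the new nesting material fluttering in front of that corner's presence sensor. Unplug the corner, check the entrance and sensor with a torch, and clear any fibres with tweezers and a puff of air. Wipe the sensor window and go back to the old nesting material, removing the fluffy stuff so they can't drag it in again.

Then run it for 15 minutes with the mice kept out. At last night's rate you'd expect dozens of false visits or more, so zero means you've probably fixed it.

If they continue, suspect moisture or a poor connection after washing. With the power off, dry the sensor and plug with cool air for an hour, check for bent pins and reseat it firmly. Retest while gently wiggling the cable, as a burst of visits points to the cable or plug.

If it's still firing by evening, fit a spare corner or block that one off, making sure any mice assigned to it can drink elsewhere. Last night's data should be usable once you drop untagged visits under 100 ms, but check whether those triggered any sounds or puffs.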